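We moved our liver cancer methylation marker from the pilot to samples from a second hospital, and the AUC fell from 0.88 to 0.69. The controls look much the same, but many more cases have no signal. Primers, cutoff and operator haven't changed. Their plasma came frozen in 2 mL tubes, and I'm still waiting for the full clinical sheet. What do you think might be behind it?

My best bet is that their cases have earlier, smaller tumors that shed less DNA. In order, I'd consider:

1. The case mix differs. Ask for stage, tumor size, etiology and whether blood was drawn after treatment, then compare similar untreated cases.
2. Less DNA reached the PCR. A 2 mL tube may hold much less plasma than your pilot used. Match volumes, pooling aliquots if needed.
3. Handling differed. Ask about heparin, spin delays and thaws. A spiked control will reveal inhibition.

Compare reference gene Cts between sites today. Later values suggest low input or inhibition, earlier ones suggest leukocyte DNA, and similar ones favor case mix. If nothing explains it, check whether their tumor tissue carries the marker. Keep the cutoff fixed, since small pilots often overestimate AUC.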